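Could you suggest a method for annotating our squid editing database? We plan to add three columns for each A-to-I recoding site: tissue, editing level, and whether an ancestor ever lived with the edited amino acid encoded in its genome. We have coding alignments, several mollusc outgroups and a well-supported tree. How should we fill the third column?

You will be classifying sites by their past, which misleads when the classes are taken to show what selection favours today. Editing that restores an ancestral residue is often called compensatory, although adaptive editing would also favour positions where both residues work. Separating those explanations means bounding how many sites would prefer G if editability were worthless, then looking for the implied substitutions. Labs disagree about coleoid replacement rates, so anyone making that claim should vary species sampling and the rule for calling ancestral editing.

Your column, however, asks only whether G was once tolerated, and that is exactly what ancestry can tell you. Use ordinary ancestral reconstruction. Infer the amino acid at each node leading to your squid, compare it with the edited residue, and enter matches as restorative, with their reconstruction probabilities.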